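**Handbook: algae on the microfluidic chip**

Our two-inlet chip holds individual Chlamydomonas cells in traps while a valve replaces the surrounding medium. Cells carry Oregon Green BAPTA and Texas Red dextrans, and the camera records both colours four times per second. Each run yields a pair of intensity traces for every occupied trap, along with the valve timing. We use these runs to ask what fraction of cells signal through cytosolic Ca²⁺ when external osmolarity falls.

Peaks in these traces arise when Ca²⁺ brightens the green dye, typically lifting the ratio only about 6%.

1. Trap walled wild-type cells. Wall-deficient strains look easier to stretch, but may never spike on dilution, despite reacting more readily to salt.
2. Switch sharply to deionized water containing 50 µM CaCl₂, because mild dilution generally fails.
3. Score ratios exceeding 1.03 times baseline for two or more successive frames, because a 10% cutoff loses most events.
4. Accompany any wall mutant with a walled control, because the strain effect has limited support.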